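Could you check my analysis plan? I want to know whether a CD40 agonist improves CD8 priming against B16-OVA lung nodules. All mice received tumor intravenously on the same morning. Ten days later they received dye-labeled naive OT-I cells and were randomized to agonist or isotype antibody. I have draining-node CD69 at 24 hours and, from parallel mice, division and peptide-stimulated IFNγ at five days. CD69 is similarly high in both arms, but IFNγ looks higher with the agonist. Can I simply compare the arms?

Yes, compare them directly. Transfer experiments can mislead when T cells arrive about a day after the tumor, because dying injected cells probably supply stimulation that established nodules lack. Your cells went in on day 10 in both arms, so the baseline already represents an established tumor, and tumor age cannot explain the difference.

Gate on live donor CD8 cells and set the IFNγ boundary with unstimulated wells. For each mouse, calculate the percentage positive and the number of producers, which is the donor cell count in the node multiplied by the positive fraction. Plot every animal and report the difference between arms with a confidence interval. Welch's t test is reasonable, with counts log-transformed if they are skewed. Show CD69 and division alongside.

A clear increase means that the agonist improves effector generation in this model. Strong recognition with little IFNγ would be unsurprising in untreated mice, although labs disagree on how general that pattern is. Check it in your isotype arm before calling the improvement a rescue.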